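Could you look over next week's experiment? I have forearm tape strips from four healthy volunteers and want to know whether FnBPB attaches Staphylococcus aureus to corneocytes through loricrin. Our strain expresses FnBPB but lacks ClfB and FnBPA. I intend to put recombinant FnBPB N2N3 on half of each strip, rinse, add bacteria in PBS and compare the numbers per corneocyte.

Make ClfB N2N3, which also binds loricrin, your main blocker. FnBPB's own domain can leave adherence intact and produce clumps without added zinc, possibly by linking to FnBPB on the bacteria.

Quarter each strip for buffer, ClfB, FnBPB and nonbinding ClfA. Apply the domains at 6 µM for 40 minutes at room temperature, wash, and add bacteria for one hour at 37 °C. Score totals and the clumped fraction blind, on at least ten cells per quarter. Inhibition by ClfB but not ClfA supports shared ligands, although it cannot single out loricrin.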